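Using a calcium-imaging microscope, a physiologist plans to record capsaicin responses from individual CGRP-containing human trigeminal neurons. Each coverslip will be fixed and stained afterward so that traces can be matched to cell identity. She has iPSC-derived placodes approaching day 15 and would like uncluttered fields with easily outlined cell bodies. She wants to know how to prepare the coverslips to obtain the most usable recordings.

A trace is usable only if its neuron contains CGRP and responds. Thus, yield equals neurons imaged, times the CGRP-positive fraction, times the fraction of those responding.

Selecting placodes alone makes outlining easier but drives the middle factor toward zero, because peptidergic identity seems to depend on the adjacent flat cells. Capsaicin sensitivity also drops. Imaging more fields cannot make up for that loss, so the flat cells must be carried over.

Accordingly, dissociate the full dish gently with Accutase near day 15. Plate 200,000 total cells/cm² on Matrigel-coated coverslips in medium containing 2 µM forskolin, 20 ng/mL BDNF, 0.2 mM ascorbic acid, N2 and B27 without vitamin A. Record from day 55 onward with 10 µM capsaicin, then identify cells with CGRP and neuronal stains.

With most neurons peptidergic and roughly half responding, she should image a little over twice as many neurons as she needs traces. These proportions are provisional, and a first coverslip will show whether they hold for her line.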